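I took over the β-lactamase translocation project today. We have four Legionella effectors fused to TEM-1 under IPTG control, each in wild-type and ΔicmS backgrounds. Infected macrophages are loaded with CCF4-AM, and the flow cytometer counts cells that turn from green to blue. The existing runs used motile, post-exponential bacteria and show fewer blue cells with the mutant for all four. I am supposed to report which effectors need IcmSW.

A cell turns blue when enough fusion passes through Dot/Icm to cleave the dye, so my counts reflect the condition of the transporter as well as recognition of the effector. That worries me. Without IcmS, the coupling protein DotL is broken down at the onset of stationary phase. These cultures were the same age, but the mutant probably had fewer working transporters. Changing the reporter enzyme does nothing about that.

I need to infect before DotL goes. The machinery functions in growing bacteria, and my promoter is inducible, so I have no reason to await motility. I will blot hourly samples for DotL to find the window. Then I will induce both strains early in exponential growth and collect them in late exponential phase, roughly 2.5 hours later. That interval is not a proven optimum, so I will check that fusion levels are detectable and comparable.

I also want RalF as an independent control, SdeA as a dependent one, and a secretion-deficient strain for gating. If equally expressed RalF gives fewer blue cells from the mutant, I will move the harvest forward.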